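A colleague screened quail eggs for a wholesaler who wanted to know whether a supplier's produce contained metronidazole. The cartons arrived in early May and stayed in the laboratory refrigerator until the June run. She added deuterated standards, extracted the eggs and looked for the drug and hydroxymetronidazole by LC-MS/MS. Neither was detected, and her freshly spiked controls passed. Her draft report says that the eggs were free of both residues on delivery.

Accepting a negative because the controls passed is routine, but standards and spikes added at extraction cannot reveal earlier losses. In hens' eggs, a month of refrigeration can remove roughly 60% of metronidazole and three quarters of its metabolite, enough to hide low residues. The evidence is limited, and quail eggs need their own check before and after storage. She should report the storage conditions and withdraw the claim about delivery. She should then obtain new eggs, homogenise and assay them on arrival, and immediately freeze spare portions at −20 °C.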